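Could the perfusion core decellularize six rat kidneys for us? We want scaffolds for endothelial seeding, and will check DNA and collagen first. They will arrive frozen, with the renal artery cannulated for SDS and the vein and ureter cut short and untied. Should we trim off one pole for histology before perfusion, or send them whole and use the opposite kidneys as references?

Pumping into an intact organ raises the question of how fluid escapes. If it collects in a cavity behind a tight outlet, the wall stretches and washings linger. That is probably why rat bladders filled through the ureters keep more DNA and lose more matrix than those opened at the apex.

Your cannula, however, is in the artery. Detergent will travel through the vascular bed and out of an open vein, which is the established way to decellularize a kidney. The bladder finding doesn't extend to that route, and trimming a pole would sever vessels you want to seed. Send them whole, keep the opposite kidneys for histology, and we'll perfuse as usual.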